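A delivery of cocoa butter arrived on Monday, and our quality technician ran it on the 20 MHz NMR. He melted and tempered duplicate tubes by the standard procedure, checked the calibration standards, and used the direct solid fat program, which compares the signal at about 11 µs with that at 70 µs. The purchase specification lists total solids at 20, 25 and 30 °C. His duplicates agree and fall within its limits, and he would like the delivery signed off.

Compare his total solids with the specification and sign off the delivery, as he proposes. The direct method is the established measurement for this purpose. The early reading contains signal from solid and liquid, the later one contains essentially only liquid, and the calibration factor allows for solid signal lost during the receiver's dead time.

A different concern arises when someone divides the solid signal among polymorphs by fitting one Gaussian for α and one damped sinc for β/β′. The Gaussian can then absorb β/β′ signal that the sinc misses and report α crystals that do not exist. That job calls for a combined FID-CPMG decay fitted with range-restricted distributions.

Here the specification asks only for total solids, and his program never divides them by crystal form. There is no α term to receive misplaced signal, so extra echoes and a larger model would not help this decision.

The record should give the mean at each temperature, the tempering procedure and the calibration check. Those support acceptance, and no further measurement is needed.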